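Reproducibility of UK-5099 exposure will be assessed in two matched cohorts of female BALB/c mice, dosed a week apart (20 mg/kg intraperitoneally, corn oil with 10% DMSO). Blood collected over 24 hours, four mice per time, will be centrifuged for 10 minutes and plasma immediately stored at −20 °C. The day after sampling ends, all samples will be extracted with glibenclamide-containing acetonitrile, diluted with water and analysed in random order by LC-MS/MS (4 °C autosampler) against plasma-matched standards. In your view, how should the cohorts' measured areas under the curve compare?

Your cohorts differ in one systematic way: if everything is extracted together, the first spends about eight days frozen and the second about one. This routine workflow assumes a small molecule that survives in frozen plasma and is released by acetonitrile, so the question is whether UK-5099 fits.

It should. It is a carboxylic acid with no ester for the abundant mouse plasma esterases to cleave. Its cyanoacrylic double bond can add thiols, but that reaction is reversible, and plasma has relatively little free thiol. To lower the first cohort's area by 20%, the compound would need a half-life of roughly three weeks at −20 °C, which seems unlikely for promptly frozen samples of this structure.

Losses during thawing or in the autosampler matter even less to your comparison. Both cohorts share those steps, the extracts are cold and largely protein-free, and random injection order spreads any drift across them.

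I would expect similar measured areas under the curve, with a ratio near one and no appreciable storage bias. With four mice per time and intraperitoneal dosing in oil, a difference of roughly 10–20% in either direction would be unsurprising.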